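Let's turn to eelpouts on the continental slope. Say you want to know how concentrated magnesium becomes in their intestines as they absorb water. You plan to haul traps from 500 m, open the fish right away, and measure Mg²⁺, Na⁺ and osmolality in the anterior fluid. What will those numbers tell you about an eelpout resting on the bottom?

You can't tell yet, because they may partly describe the trip up. Blackbelly rosefish fresh off a 400 m line have less gut Mg²⁺ than recovered fish, over threefold the Na⁺ and about half again the osmolality. We suspect seawater gets in, but lack proof. Whether trapped eelpouts do likewise needs testing.

So keep some at bottom temperature until their values stabilize, and compare them with your deck samples. Then sample recovered fish with and without a mock haul, using a non-absorbed seawater tracer. Meanwhile, take your resting magnesium estimate from the recovered animals.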